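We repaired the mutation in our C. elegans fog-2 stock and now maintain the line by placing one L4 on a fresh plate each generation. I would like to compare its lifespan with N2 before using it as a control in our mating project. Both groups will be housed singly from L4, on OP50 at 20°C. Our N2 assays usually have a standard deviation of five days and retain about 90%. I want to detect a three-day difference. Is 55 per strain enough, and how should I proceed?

Each record in a lifespan assay ends either in an age-related death or in an earlier loss, and reproductive state strongly affects the balance. Spermless virgins can lose over half their number to vulval rupture. Brief mating nearly prevents that, but about half then succumb to internal hatching. Such groups call for planning on 40–45% retention.

Your repaired line propagates from single L4 larvae, so it makes its own sperm, and neither group will be mated. You are comparing two sets of self-fertile hermaphrodites, and the ordinary design is appropriate.

1. Calculate the deaths required. For 80% power at two-sided 5% significance, use 16 × (standard deviation / difference)². Here, 16 × (5 / 3)² gives about 45 per strain.
2. Divide by your usual retention. Since 45 / 0.90 = 50, starting 55 provides a modest reserve.
3. Grow both strains under the same conditions, pick L4 larvae on the same day, and code the plates so that the scorer does not know the strain.
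4. Transfer adults daily while they lay eggs, so that you do not confuse them with their offspring. Score death when an animal no longer responds to gentle touch.
5. Define exclusions before starting. Record the day and cause of any internal hatching, rupture or desiccation, and censor those animals at that time.
6. Follow every animal to the end, plot Kaplan–Meier curves, and compare them with a log-rank test. Report the lifespan difference with its confidence interval, since a nonsignificant test alone does not show that the strains are equivalent.
7. Tabulate exclusions by strain and cause. Laboratories differ in the losses they see, so check that both strains came close to your assumed retention.

You can go ahead with 55 per strain.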